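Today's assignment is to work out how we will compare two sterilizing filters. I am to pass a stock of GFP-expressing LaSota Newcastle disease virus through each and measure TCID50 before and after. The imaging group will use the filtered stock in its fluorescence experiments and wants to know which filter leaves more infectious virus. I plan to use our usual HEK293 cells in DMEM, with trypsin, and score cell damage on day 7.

My first thought is about the cells, since HEK293 in DMEM gives lower titers than Vero in VP-SFM for spike-expressing Newcastle disease virus. That causes trouble when someone approves the assay with a GFP reporter and then uses it for the spike vaccine.

But what is in my tubes? It is the GFP vector, and that is also what the imaging group will use. This vector causes strong cytopathic effect in both cultures and gives similar titers by day 7, which is when I am reading. I am carrying no conclusion over to another construct. It makes no difference here whether the spike vector's shortfall comes from faint damage or from poorer infection, because the GFP vector has no such shortfall.

So I will use the usual HEK293 assay. I will dilute the starting stock and both filtrates, score against uninfected wells on day 7, and calculate Spearman–Kärber titers. Recovery is filtrate titer times filtrate volume, divided by starting titer times loaded volume, and I will report that for each filter.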